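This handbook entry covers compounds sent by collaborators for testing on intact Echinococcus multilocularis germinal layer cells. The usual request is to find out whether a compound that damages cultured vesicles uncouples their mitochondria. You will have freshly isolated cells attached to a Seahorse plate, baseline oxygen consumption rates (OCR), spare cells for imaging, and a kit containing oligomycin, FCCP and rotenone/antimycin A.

1. **Do not subtract the rotenone/antimycin A reading unless these inhibitors demonstrably lower OCR.** These cells can be insensitive to them while still responding to uncouplers. Subtraction then removes mitochondrial respiration too and makes ratios unstable.
2. **Run an inhibitor-versus-vehicle pilot, including mammalian cells as a stock check.** Only one laboratory has described the insensitivity. Leave the inhibitors out if parasite OCR holds steady, and correct as usual if it falls to a distinct plateau.
3. **Inject oligomycin to 1.5 µM, followed by compound, FCCP or matched DMSO.** Blocking ATP synthase excludes increased ATP demand as the cause of a rise. Titrate compounds individually because their optimal concentrations differ.
4. **Score each well as (OCR after compound − OCR just before) / OCR just before.** This needs no estimate of the mitochondrial share. Verify that the denominator is far above cell-free background, and complete at least three independent experiments.
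5. **Confirm depolarization with TMRE.** Extra oxygen use alone is ambiguous, but an accompanying fall in fluorescence per aggregate area supports uncoupling.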